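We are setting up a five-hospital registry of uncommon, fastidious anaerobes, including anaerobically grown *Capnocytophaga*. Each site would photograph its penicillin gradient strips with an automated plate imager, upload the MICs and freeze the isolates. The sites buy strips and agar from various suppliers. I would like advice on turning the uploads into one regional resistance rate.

Build in central retesting of the strip-susceptible isolates by agar dilution, at the same breakpoint. Across such organisms, Liofilchem MTS/bioMérieux strips on supplemented Brucella blood agar miss about half the penicillin resistance that agar dilution finds at 0.5 mg/L. Other brands, media and your imager need checking before you rely on them. Pooling sites narrows the confidence interval without removing any shared bias, and confirming only resistant isolates cannot uncover misses. Mark the uploaded rate as a probable underestimate, and publish the retested rate with its method.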